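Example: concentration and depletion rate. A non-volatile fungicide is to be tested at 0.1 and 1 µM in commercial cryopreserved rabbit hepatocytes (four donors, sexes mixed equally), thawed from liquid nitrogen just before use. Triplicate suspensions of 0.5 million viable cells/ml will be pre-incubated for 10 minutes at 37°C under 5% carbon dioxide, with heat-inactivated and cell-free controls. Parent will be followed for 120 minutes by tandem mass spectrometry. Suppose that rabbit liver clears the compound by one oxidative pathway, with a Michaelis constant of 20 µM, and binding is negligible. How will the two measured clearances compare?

I'll begin with saturation. Clearance by one pathway is Vmax/(Km + C), so the denominators are 20.1 and 21 µM. That puts clearance at 1 µM at about 96% of the value at 0.1 µM, and the difference shrinks as parent is consumed.

Could anything run out? Each millilitre contains at most 1 nmol of fungicide, against roughly 200 nmol of dissolved oxygen that is replenished from the air, and viable cells continually regenerate NADPH. The fungicide's demand is trivial. Total cytochrome P450 might be roughly 0.1 µM in the suspension, comparable to the lower dose, but with a Km of 20 µM it would hold under 1% of the substrate. Product inhibition would need a metabolite that binds far more tightly than the parent, and I have no reason to assume one.

I also wonder whether freezing, shipping or thawing has cost the cells activity. That could lower the absolute clearances, but both concentrations use the same pool, so even a halving of Vmax cancels in the ratio. Gradual decline over 120 minutes cancels similarly. It would spoil the comparison only if depletion became too small to measure, below roughly 10 to 20%, or about 2 to 4 µL/min per million cells. Properly stored, freshly thawed cells usually retain most of their oxidative activity, so handling is unlikely to cause that.

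I expect the two measured clearances to be essentially equal, with both following first-order depletion. The 1 µM value should be about 4% lower in theory, which is within ordinary assay scatter.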